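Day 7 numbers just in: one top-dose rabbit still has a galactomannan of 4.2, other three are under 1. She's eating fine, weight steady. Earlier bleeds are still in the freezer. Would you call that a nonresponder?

Not yet. Check her preinfection sample first, because some healthy rabbits are strongly positive before inoculation and stay high regardless of treatment. A single 4.2 could also be a slow fall from a much higher peak. Eating well with steady weight is encouraging, though it doesn't prove the infection is controlled. I'd record it as unexplained antigenemia and run the frozen bleeds.

Put her whole series on one plate with a fresh aliquot from day 7, including the preinfection sample and, ideally, the other three rabbits. Run the high samples neat and at 1:10 in negative serum, since 4.2 may be near the assay's ceiling and hide a decline.

If she was already high before infection, her galactomannan can't tell you whether she responded, and subtracting the baseline won't reliably fix that. If she started negative, peaked higher and is falling, she's a slow responder. If day 7 doesn't repeat, suspect contamination or a sample mix-up. A flat or rising course from a negative baseline, resembling the vehicle animals, would support nonresponse. In that case, check her dosing records and a trough drug level first, because underexposure is likelier than resistance. If the drug is an echinocandin, galactomannan can stay high despite effective treatment.

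Meanwhile, keep her on protocol, watch her breathing, and rebleed in two or three days if permitted. Lung burden and histology at necropsy should settle it, and save any isolate for an MIC. If she started negative, keep her in the analysis unless she meets a preset exclusion criterion. If she started positive, exclude only her galactomannan data, apply the same rule to every rabbit blind to treatment, and report results with and without the exclusions.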